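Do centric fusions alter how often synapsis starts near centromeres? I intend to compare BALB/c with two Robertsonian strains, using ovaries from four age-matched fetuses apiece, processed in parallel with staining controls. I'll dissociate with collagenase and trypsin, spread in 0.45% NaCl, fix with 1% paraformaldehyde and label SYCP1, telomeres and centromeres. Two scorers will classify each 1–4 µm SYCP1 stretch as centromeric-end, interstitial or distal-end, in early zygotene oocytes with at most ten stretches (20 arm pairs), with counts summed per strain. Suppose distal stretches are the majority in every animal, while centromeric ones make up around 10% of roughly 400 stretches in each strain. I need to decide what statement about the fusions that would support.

Your counts give about 40 centromeric stretches per strain. That means roughly 7–13% for each, and about ±4 percentage points on a difference, somewhat wider after allowing for clustering within fetuses. A doubling should show, whereas a change of a quarter could be missed.

Pooling oocytes at different stages could matter if centromeric starts come later. However, ten stretches at most among 20 arm pairs, each only 1–4 µm long, confines you to early synapsis. Hiding a large effect would need a substantial, opposing stage imbalance within that window, which is unlikely in age-matched fetuses and easily checked from stretches per oocyte.

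Unfused chromosomes could also dilute an effect. If most arms are fused this hardly matters, but with only two of 20 fused, doubling their centromeric share would move the total from 10% to just 11%, so state each karyotype.

You could say that synapsis in early zygotene oocytes starts mainly distally in all three strains, and that the Robertsonian strains show no detectable change in the roughly 10% share of early stretches near centromeres. Give per-animal values and intervals. This argues against a large overall effect of the fusions, while leaving modest or chromosome-specific effects open.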